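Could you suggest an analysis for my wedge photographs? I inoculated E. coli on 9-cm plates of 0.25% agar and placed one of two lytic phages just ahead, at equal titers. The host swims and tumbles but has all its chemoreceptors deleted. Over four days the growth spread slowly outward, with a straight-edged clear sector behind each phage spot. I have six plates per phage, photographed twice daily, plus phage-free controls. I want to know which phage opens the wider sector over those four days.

A chemotactic front follows an attractant gradient that its own cells create by consumption. Where phage kills those cells, attractant remains and draws the flanks inward, so a sector that widens on a small plate may close farther out. With such a host, judging the sector's fate takes a 24-cm plate and about two days of imaging.

Your host has no chemoreceptors, so leftover attractant cannot steer it. It spreads by growth and undirected swimming. The ordinary comparison of opening angles suits your question, and the plates you have are enough.

1. Calibrate each photograph against the dish diameter and align each series on the inoculation point. Hide the phage labels from whoever does the tracing.
2. Plot colony radius against time on the side away from the phage. Compare it with the controls to catch plates that dried or were poured differently.
3. Trace both sector boundaries with one intensity threshold throughout. Leave out the rounded region where the drop was placed, using the same rule for every plate.
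4. Fit a line to each boundary, inspect the residuals, and record the angle between the lines on day four. Use the earlier photographs to confirm that the angle is representative.
5. Treat each plate as one replicate, since repeated photographs of it are not independent. Plot the individual angles, and report the difference between phage means with a Welch 95% confidence interval. If the plates came from several batches, include batch in a linear model instead.
6. State the genotype, agar concentration, temperature, phage dose and spotting distance alongside the result.

The phage with the larger mean angle opens the wider sector under these conditions, with the interval showing how firmly you can say so. Keep that conclusion to this host and period, because a chemotactic parent strain could behave differently.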